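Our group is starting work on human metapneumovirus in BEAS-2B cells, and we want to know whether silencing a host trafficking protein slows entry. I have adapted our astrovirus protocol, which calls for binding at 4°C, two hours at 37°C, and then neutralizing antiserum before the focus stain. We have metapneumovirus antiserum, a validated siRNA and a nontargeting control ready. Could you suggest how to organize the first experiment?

A two-hour result could wrongly clear your protein of any role. Metapneumovirus can be more than half protected from antiserum within roughly ten minutes, so even severalfold slower entry might finish before you intervene.

The inherited interval suits astrovirus with serum, where escape takes over twice as long as genome release. Escape timing belongs to the virus, cells and stopping procedure together, so a published fusion time is no safe substitute either.

Begin with nontargeting cells and one fixed antiserum dilution, exposure and temperature. Add antiserum after 0, 2, 5, 10, 20, 30, 60 and 120 minutes of warming. The zero wells should be practically clear; otherwise, check serum potency and cold handling. Express each count as a fraction of the count without antiserum, and interpolate the time giving 0.5. Sample sooner if your first warmed point overshoots, or longer if the curve is still rising.

Then compare both siRNAs at that time, each against its own no-antiserum wells. If silencing lowers the fraction, check the delay with an antibody-free fusion assay.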